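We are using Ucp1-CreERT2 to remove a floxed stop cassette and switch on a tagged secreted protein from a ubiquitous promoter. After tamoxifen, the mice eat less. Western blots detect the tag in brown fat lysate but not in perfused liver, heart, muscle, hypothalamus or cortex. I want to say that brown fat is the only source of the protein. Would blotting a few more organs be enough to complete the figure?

More blots could still miss a source. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells, which your dissections do not target and a whole-brain lysate would dilute. That tissue secretes into cerebrospinal fluid, so expression there could matter for feeding.

Start by crossing the same driver to Rosa26-tdTomato. Keep age, tamoxifen treatment and temperature as in your experiment, and add Cre-negative and uninduced controls. Survey the organs under a fluorescence stereomicroscope, then examine sections, including ventricles with their choroid plexus preserved. Let the labeling decide what you dissect.

At each positive site, test for stop cassette excision by PCR and look for the transgene's RNA in situ. This check matters because the choroid plexus evidence is slight and qualitative, and your cassette may recombine less readily than the reporter. If the transgene is expressed there, test feeding after local activation in brown fat or with an independent driver.

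For now, state which lysates were negative and name the choroid plexus as an untested site of reported recombination.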